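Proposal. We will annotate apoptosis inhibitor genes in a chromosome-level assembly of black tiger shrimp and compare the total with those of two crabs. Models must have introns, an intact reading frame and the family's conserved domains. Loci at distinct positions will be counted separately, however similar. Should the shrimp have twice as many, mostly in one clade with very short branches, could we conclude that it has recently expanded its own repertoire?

Review. Your criteria examine each gene without asking how far the copied DNA extends. Anything carried within a repeated element appears as often as its carrier does, and recently multiplied carriers yield just the shallow clade you describe. Quality filters cannot help when the cargo is a well-formed gene.

The possible carrier here is a large integrated DNA virus. In whiteleg shrimp, a multicopy nimavirus bears host-like genes, including apoptosis inhibitors with introns. Evidence that it inflates counts rests on one assembly, so for your species this is only a suspicion. If it holds, though, your doubled repertoire could reflect a single viral gene at many sites.

The conclusion must wait until you have identified the repeated unit and compared its copy number with the clade's. Please align the flanks with one another and with known endogenous viruses. Where similarity runs through neighbouring genes, extend a consensus in both directions, allowing hundreds of kilobases and aiming for three supporting loci throughout. Use profile searches for polymerase, capsid and envelope genes, as protein identity may be under 30%. Map the consensus back, divide nonoverlapping matched length by consensus length, and check which candidates fall inside. Treat the crabs likewise, and compare totals only after setting virus-borne genes apart.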